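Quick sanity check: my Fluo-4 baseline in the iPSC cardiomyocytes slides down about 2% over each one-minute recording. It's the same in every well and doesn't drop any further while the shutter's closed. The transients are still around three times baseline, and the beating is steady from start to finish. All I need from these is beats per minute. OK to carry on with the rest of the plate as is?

Yes, carry on as you are. A 2% decline that happens only during illumination is mild photobleaching. With transients around three times baseline and steady beating, it won't affect your beat count, and you don't need to correct for it.

For the analysis, detect peaks by prominence, with a cutoff around 30 to 50% of the typical transient height, so the drift is irrelevant. Calculate beats per minute as 60 divided by the mean interval between peaks in seconds, which is more precise than a simple count in slowly beating wells. Overlay the detected peaks on a few traces to confirm each beat is counted once.

Keep the temperature steady as you finish the plate, since beat rate is much more sensitive to cooling than to this amount of bleaching.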